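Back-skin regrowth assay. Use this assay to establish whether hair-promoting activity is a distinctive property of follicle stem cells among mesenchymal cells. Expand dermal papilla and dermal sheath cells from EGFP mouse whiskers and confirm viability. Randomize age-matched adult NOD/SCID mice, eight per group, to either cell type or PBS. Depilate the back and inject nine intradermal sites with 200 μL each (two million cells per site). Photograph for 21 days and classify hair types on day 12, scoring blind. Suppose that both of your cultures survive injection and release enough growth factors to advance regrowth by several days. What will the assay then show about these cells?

The number you record is the timing of visible hair, so it helps to trace how the injected cells could change it. Some of each 200 μL will leak or spread beneath the dermis, and the nine sites will effectively treat one field per mouse. The surviving cells release factors that are partly cleared and partly reach existing host follicles. Depilation has already pushed those follicles into growth, so you are measuring acceleration of the host's hair cycle. The PBS group covers depilation, needle injury and fluid volume, so these would not explain a lead of several days.

What gets lost along this route is the identity of the source. A host follicle responds to VEGF, HGF or IGF-1 whichever cell made it, and dermal fibroblasts and adipose or marrow stromal cells secrete many of the same factors. With eighteen million cells per mouse, it is quite plausible that they would advance regrowth too. Both of your cell groups come from follicles, and PBS contains no cells, so a follicle-specific activity and a general mesenchymal one would give the same result.

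The more distinctive ability of papilla and sheath cells, inducing or joining follicles, is largely missed by photographs. Hair typing on day 12 will not recover it, since a shift in host hair types also lacks a cell comparator. Whisker-like fibres would be suggestive, but you would need sections showing EGFP cells in their papillae.

The assay will therefore show that both cultures accelerate regrowth relative to PBS, but it will not show that this activity is distinctive among mesenchymal cells. To test that, add non-follicular cells, such as footpad fibroblasts and adipose or marrow stromal cells from the same donors, matched for passage, medium, dose and viability. Use EGFP to compare their persistence, and claim distinctiveness only if the follicle cells outperform them at similar survival.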